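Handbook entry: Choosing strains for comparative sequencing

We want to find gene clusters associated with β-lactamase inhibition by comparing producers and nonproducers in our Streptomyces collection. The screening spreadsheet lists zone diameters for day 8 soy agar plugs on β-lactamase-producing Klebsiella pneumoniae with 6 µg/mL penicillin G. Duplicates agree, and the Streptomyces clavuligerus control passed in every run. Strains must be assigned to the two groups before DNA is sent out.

Grouping straight from the spreadsheet could put weak producers among the nonproducers, obscuring the genes you want. The strong control cannot reveal this.

1. Retest negatives at 0, 6 and 60 µg/mL penicillin G, because partly inhibited enzyme probably still protects cells at 6.
2. Require confluent growth and no zones around sterile plugs at 60, so that clearing is meaningful.
3. Count zones appearing only at 60 as candidate weak inhibition. Set aside strains active without penicillin, since antibiotics can mask inhibitors.
4. Label strains without zones "not detected," since 60 is only a working starting point.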